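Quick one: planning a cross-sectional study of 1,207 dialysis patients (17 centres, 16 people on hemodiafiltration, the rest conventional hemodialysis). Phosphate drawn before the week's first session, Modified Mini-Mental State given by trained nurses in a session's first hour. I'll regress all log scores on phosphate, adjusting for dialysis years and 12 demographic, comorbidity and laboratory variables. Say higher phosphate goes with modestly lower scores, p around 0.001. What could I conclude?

I'm asking what else differs between patients with high and low phosphate. Hemodiafiltration clears solutes differently, but 16 people are only 1.3% of the sample. They would need extreme values of both phosphate and cognition to drive this result, so pooling is reasonable, and refitting without them should barely move the slope.

Then I wonder about timing. Phosphate is drawn consistently after the long interval, and everyone is tested early in a session, before most of the fluid removal. Any effect of dialysis on performance would have to track phosphate to bias the slope, and I'd expect it mostly to add noise.

Centres could also differ in both phosphate control and nurses' scoring. Training limits that, and a centre term, if not already included, would handle it.

I'd conclude that higher predialysis phosphate is associated with modestly poorer global cognition in this essentially conventional hemodialysis population, after adjustment for dialysis years and the measured covariates. With natural logs, I'd report 100 × (exp(β) − 1) as the percentage difference in score per unit of phosphate, with its confidence interval. The design can't show that phosphate causes impairment or that lowering it would help, since poorer cognition could itself worsen adherence to diet and binders.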